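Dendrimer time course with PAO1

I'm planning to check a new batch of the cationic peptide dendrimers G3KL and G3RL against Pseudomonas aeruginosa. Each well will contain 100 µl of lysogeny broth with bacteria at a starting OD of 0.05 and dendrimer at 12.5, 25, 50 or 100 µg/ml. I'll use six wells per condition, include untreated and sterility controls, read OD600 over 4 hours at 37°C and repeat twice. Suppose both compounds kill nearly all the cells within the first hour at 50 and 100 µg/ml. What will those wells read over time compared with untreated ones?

Those wells should stay roughly flat near the starting OD of 0.05 after blank subtraction, perhaps drifting down if cells lyse. Untreated wells should climb after a short lag, reaching roughly several tenths of an OD unit by 4 hours, depending on aeration and path length.

Killed cells stop multiplying but still scatter light, so the reading need not fall to zero. A few survivors would be unlikely to regrow visibly in the remaining three hours.

Could the dendrimers themselves distort the reading? These peptides have essentially no absorbance at 600 nm. They could cause slight haze by clumping cells or broth components, but at no more than 0.1 mg/ml, any offset should be small beside the untreated growth. Haze would also raise the reading, so it could not make a growing culture look suppressed.

Expect a clear, widening gap for both compounds at both concentrations. The flat traces will demonstrate growth suppression, although OD alone does not distinguish killing from arrest.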